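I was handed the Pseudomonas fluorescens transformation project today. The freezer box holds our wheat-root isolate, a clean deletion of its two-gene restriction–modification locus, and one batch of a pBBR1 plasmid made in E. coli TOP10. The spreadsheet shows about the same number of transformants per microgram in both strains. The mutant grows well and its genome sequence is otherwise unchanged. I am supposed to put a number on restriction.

My first instinct is to divide, but that assumes the other barriers are equal in both strains. This deletion also removed methylation, which might have kept a methylation-dependent nuclease switched off. TOP10 plasmid carries Dcm marks, so each strain could be destroying it with a different enzyme. Healthy growth and a clean sequence would fit that too. I don't know how common it is, so I'll check.

Above all, I need a mutant with only the endonuclease disabled. Its efficiency divided by the wild type's, on plasmid with unprotected sites, is my number. I'll calculate the interval from log efficiencies.

I'll also put plasmid from TOP10, the wild type and the full deletion into all three recipients. If the full deletion much prefers its own plasmid to the wild type's, I'll see whether passage through E. coli removes the advantage. Then I'll grow its competent cells with the methyltransferase expressed or with empty vector. Improvement confined to methylated plasmid would justify searching transcriptomes for the nuclease.

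For now, I can report only unchanged net transformation, with restriction undetermined.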